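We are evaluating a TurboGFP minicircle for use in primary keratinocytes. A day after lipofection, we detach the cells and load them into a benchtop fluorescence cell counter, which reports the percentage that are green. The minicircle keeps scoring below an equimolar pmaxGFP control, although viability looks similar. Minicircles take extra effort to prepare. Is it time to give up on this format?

Your counter produces that percentage by counting cells brighter than a cutoff, so weak expressers register as negative. TurboGFP generally yields less signal per cell than its close relative in pmaxGFP, which can lower your score even with equal delivery.

Before abandoning the minicircle, substitute its reporter and translation start context for those in pmaxGFP. Run this plasmid beside both existing vectors in equimolar transfections on separate days, setting the cutoff with a nonfluorescent plasmid. Judge the minicircle against the new TurboGFP plasmid. Any lead that pmaxGFP holds over that plasmid comes from the insert.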